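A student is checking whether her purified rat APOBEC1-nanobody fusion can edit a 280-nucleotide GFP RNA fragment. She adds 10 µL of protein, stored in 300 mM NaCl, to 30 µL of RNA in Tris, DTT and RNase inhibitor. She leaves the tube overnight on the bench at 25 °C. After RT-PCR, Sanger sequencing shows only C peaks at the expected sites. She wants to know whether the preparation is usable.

Question 1: Does the blank prove that the protein is dead?

No. Her stock contributes 300 × 10/40 = 75 mM NaCl. Either that salt or 25 °C can suppress detectable editing. Cold saline even serves as a reversible off switch.

Question 2: What should she change?

She should concentrate the protein, keep final NaCl near 20 mM and incubate for 16 hours at 37 °C. Success means T/(C+T) of roughly a quarter.

Question 3: Are these limits universal?

Other laboratories report mixed outcomes, so she should compare 20, 50, 75 and 150 mM herself.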